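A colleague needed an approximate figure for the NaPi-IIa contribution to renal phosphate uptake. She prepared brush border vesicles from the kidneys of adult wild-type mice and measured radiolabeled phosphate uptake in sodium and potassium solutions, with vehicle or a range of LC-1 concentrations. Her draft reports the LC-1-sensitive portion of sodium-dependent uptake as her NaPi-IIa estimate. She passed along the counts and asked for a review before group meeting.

Counts like these arise when an inward sodium gradient drives labeled phosphate into sealed vesicles, which are then caught on a filter. The potassium tubes capture binding and sodium-independent entry, so the difference between salts reflects all the sodium-coupled phosphate carriers together.

LC-1 removes the part carried by the three SLC34 proteins, NaPi-IIa, NaPi-IIb and NaPi-IIc. Calling that part NaPi-IIa goes wrong when the other two carry substantial uptake. In human kidney vesicles they account for some 20–40%, and a selective inhibitor such as BAY-767 is needed. Her vesicles, however, came from adult wild-type mice, in which NaPi-IIb/c contributes almost nothing. Her reading is sound, and she can finish with the compound she has.

1. She should confirm that each condition was run in triplicate with matched solvent, normally 1% DMSO, and within the linear phase. Ten seconds at 25°C and pH 7.4 is suitable.
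2. She should plot the concentration series, ideally covering 1 nM to 100 µM, and use a concentration on the plateau. LC-1 will not dissolve above that range, so a curve that is still descending makes her estimate a lower bound.
3. She should check that LC-1 leaves potassium-tube counts unchanged, and use a spare aliquot to check sodium-dependent leucine uptake. This guards against leaky vesicles or a collapsed gradient.
4. For each animal, she should subtract potassium uptake from sodium uptake to obtain V with vehicle and P with LC-1.
5. She should calculate 100 × (V − P)/V and summarize it by sex and age group, expecting something near 80%.

The slide can present this as LC-1-sensitive uptake, which closely approximates NaPi-IIa activity in mouse kidney. She should label the remainder as non-SLC34 transport, since the assay does not identify its carrier. The analysis can go ahead as drafted.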